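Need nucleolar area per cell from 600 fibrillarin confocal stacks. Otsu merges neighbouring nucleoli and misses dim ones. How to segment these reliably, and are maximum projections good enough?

I'd segment nuclei first, then find nucleoli within each using a seeded watershed, so bright cells no longer set the threshold for dim ones.

Run Cellpose on the DNA stain, or on faint nucleoplasmic fibrillarin if you have none, and discard mitotic and edge nuclei. Smooth the fibrillarin with a Gaussian of sigma about 0.15 µm and subtract each nucleus's median intensity. Find seeds with h-maxima, split neighbours by watershed, and trim each object at 40 to 50% of its own peak. Fibrillarin is punctate, so increase the smoothing or h if single nucleoli fragment. This batches well in scikit-image. If dim objects still escape, train an ilastik pixel classifier on 10 to 15 images spanning your conditions.

Maximum projections are usually adequate for area in flat monolayers, though they fuse nucleoli that overlap in z. Compare projection and 3D results on about 20 stacks, and switch to volumes if overlap is common or treatment rounds the cells.

Check against 50 or so hand-outlined nuclei, then freeze the settings and save overlays for the full run. Merging barely affects total area per cell, so prioritise the dim nucleoli. Record nuclear area too, and remember that Pol I inhibition moves fibrillarin into caps, which no longer outline the whole nucleolus.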